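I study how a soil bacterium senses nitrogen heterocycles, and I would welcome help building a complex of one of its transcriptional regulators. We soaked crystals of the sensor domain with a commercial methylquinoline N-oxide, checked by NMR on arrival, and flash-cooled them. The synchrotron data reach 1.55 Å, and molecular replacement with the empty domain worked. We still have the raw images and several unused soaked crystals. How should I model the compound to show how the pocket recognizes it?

Let the density tell you where the oxygen is attached before you choose a ligand dictionary. In this compound class, oxygen can leave nitrogen and end up on a ring carbon, apparently under X-ray exposure. Photochemical precedent favors the 2-quinolone, whose NH donates a hydrogen bond. Simply fitting the catalog compound could therefore give a convincing picture of the wrong recognition chemistry, and your NMR cannot exclude that. Observations are too scarce to say how often it happens.

Begin with a difference map calculated with no ligand or waters in the pocket. If a pipeline has inserted the compound, make a simulated-annealing omit map instead. Use the methyl group and fused rings as landmarks to eliminate flipped poses.

Spend most of your effort identifying the atom from which the oxygen density projects. On refining the N-oxide, a hole at oxygen suggests deoxygenation if it stands alone. It suggests migration if positive density also appears 1.2–1.4 Å from a carbon next door.

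Where migration is credible, prepare restraints for each isomer (N–O about 1.30 Å, lactam C=O about 1.24 Å) and apply one refinement protocol to both. Prefer the model with cleaner local difference density, an oxygen B-factor in line with the ring, and sensible hydrogen-bond partners. R-free is insensitive to so small a change. Reserve a mixed model for density at both positions.

Next, make early and late maps from your images, as completeness allows. Increasing product density argues for radiation, but a steady signal cannot distinguish rapid conversion from prior conversion. Your unused crystals are worth analyzing chromatographically, since the isomers share a mass.

Finally, deposit what you observe with the matching chemical definition, and record what you soaked in. Keep the N-oxide if oxygen remains on nitrogen, or, with an explicit caveat, if the map is undecided. Contacts made by a migrated oxygen cannot explain affinity for the purchased compound.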